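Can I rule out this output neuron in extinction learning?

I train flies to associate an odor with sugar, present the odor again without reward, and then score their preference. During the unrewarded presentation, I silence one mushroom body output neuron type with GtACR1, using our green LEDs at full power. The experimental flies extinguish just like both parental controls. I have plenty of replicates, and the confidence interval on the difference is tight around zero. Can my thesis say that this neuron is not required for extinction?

Not yet. Your interval describes one light dose, and behavioral effects need not grow with dose. A silencing phenotype present in dim light can disappear at full power, and activation effects can even reverse. Opsin and membrane biophysics, network feedback and responses to light itself are possible causes. More flies at full power cannot tell you what happens below it, so your priority is to test lower doses.

1. Choose at least three widely spaced intensities. Start with 1, 5, 20 and 100 percent of maximum, and extend the series if an effect appears only at one end.
2. Run both parental controls at every intensity, since their behavior can shift too. Illuminate only during the unrewarded odor.
3. Record irradiance at the flies, pulse frequency, duty cycle and duration, varying only one parameter at a time. Mean irradiance is peak irradiance times duty cycle. Percentages do not transfer between chambers with different diffusers.
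4. At each dose, calculate the experimental mean minus the control mean, with a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. Significance at just one dose does not show that doses differ.
5. Check walking, because impaired movement can invalidate preference scores.
6. Repeat any effective dose in fresh flies, ideally recording the neuron's activity at effective and ineffective doses. Titrate any new driver or opsin separately.

Report all doses. A replicated effect confined to dim light supports a contribution under those conditions. Reserve "not required" for negligible effects throughout the series, with inhibition verified.

The evidence for vanishing effects is narrow, and nobody can promise that dimmer light will work better for your cell. Full power works for some neurons. For now, write: "No effect was detected at this irradiance, and a contribution remains possible."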